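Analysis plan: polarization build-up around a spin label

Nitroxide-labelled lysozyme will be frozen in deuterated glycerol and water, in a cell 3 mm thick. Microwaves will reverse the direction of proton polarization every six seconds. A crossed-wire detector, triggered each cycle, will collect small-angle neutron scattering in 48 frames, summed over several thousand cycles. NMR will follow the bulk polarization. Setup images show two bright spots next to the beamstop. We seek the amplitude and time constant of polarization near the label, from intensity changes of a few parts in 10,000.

A fit made straight after removing the cycle mean could give the wrong amplitude, time constant or even sign at low Q. Wire detectors can have their own frame-locked modulation, approaching one part in 1,000 per pixel, which survives that subtraction. It largely cancels under even illumination, but bright spots spread it along their wires. These sizes rest on one detector, so we will measure ours.

1. We will adjust the beamstop to minimize leakage.

2. We will count matched solvent to comparable precision, with the same microwave cycle, trigger, frames, geometry and beamstop. This blank is the essential control.

3. We will not normalize frames by the spots. For 3 mm of roughly 94% deuterated material, ΔT/T ≈ 0.1ΔP, so an NMR polarization change of 10⁻⁴ predicts only 10⁻⁵. A much larger spot variation cannot be attributed to that change.

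4. With both runs on a common scale, we will calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ for each, where k is the frame and the brackets denote the cycle mean.

5. We will calculate C = (2/48)ΣZ cos(2πk/48) and S = (2/48)ΣZ sin(2πk/48), keeping both because signal and artefact may differ in phase. Harmonics will be added only if the residuals require them.

6. We will map atan2(S,C) across bright pixels, looking for regular steps between rows. We will also compare radial averages from rows crossing the spots with strips avoiding them, which should agree for isotropic scattering.

7. We will subtract the blank's C and S from the sample's at every Q and fit the difference. This assumes identical detector behaviour in both runs, and will be skipped only if the blank's modulation is demonstrably negligible.

8. Separately, we will fit the sample's Z with the signal model plus a smooth background varying in both Q and time, including polarization-dependent incoherent scattering and constraining bulk polarization by NMR. Disagreement between the routes will be reported as systematic uncertainty.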